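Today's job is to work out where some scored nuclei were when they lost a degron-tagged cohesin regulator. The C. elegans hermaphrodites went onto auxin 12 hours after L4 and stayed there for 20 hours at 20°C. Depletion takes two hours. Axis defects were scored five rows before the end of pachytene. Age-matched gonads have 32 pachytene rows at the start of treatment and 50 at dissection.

I have 18 hours without the protein to account for. Counting one row per hour would put the nuclei at row 23 from the end, but they were crossing the slowest part of pachytene. I need to walk backward using about 0.57 rows per hour for the last 12 rows and 0.79 for rows 12 to 20. The early rate of 1.2 matters only if I get beyond that.

Going from row 5 back to row 12 uses 7 ÷ 0.57, or 12.3 hours. The remaining 5.7 hours cover 5.7 × 0.79, or 4.5 rows. Depletion was therefore complete around row 16 or 17, in mid-pachytene.

Since pachytene grew during treatment, I will give both fractional positions. The nuclei were about halfway through by the initial length and two-thirds through by the final length.

I am borrowing approximate rates obtained without auxin. To check them, I would photoconvert three rows of Dendra2-tagged H2B in each region, leave the worms on auxin for 10 hours, and divide each band's displacement by that time.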